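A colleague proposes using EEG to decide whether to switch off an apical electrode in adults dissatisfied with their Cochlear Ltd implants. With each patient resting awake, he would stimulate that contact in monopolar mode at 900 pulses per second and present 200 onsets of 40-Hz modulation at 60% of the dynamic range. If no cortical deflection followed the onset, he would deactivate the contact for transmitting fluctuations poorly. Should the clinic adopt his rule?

Most people would start with that deflection, the cortical change response. Yet in adults receiving this stimulation, 200 trials usually fail to reveal it at 25–75% depth. About four in five nevertheless show neural activity following the modulation at 50–75%. His rule would switch off many contacts that transmit the fluctuation.

He should score this steady-state response alongside the deflection, from the same recording. After interpolating across the stimulation pulses, he should take the mastoid opposite the implant, referenced to Cz, and extract each modulated segment's complex 40-Hz Fourier coefficient. Hotelling's T² at 0.05 then tests whether their mean differs from zero.

Leftover implant artifact could make a poor contact look good, so every patient also needs a delay measurement. Present full-depth modulation at 34, 37, 40 and 43 Hz, collecting 300 epochs of 1.024 seconds for each. Fit unwrapped phase lag in degrees against frequency and divide the slope by 360. A result of 0.030–0.050 seconds supports a neural source, while one near zero points to the device.

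Either neural response is evidence of encoding, and finding neither is inconclusive. The clinic should decline the rule and send inconclusive cases for behavioral testing before altering their programs.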